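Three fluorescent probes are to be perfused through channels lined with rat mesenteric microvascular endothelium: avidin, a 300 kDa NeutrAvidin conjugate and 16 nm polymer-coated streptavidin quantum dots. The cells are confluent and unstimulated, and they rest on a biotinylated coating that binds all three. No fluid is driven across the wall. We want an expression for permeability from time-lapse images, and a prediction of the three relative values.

Assign each probe a pathway before considering its diameter. The proteins use junctions, whereas these dots appear to traverse cell bodies.

To see why this matters, let a segment have volume V, wall area A and luminal concentration C. Binding keeps free tracer beneath the cells near zero, so the captured amount N grows as dN/dt = PAC. With brightness k per tracer, the deposit gives I = kN and the lumen gives I₀ = kCV. Substitution yields

P = (dI/dt)(V/A)/I₀.

The coating collects from every pathway, so

P = fPⱼ + (1 − f)P꜀,

where f is the junctional area fraction, and Pⱼ and P꜀ are the local junctional and cellular permeabilities. Ranking by size considers only Pⱼ. Because f is tiny, even a modest P꜀ can dominate.

The algebra does not fix the magnitudes. As a rough empirical guide, expect dots at four times avidin and over ten times the large conjugate. Support is limited to one cell type and formulation. Dots retained inside cells also contribute to I, so call their P apparent until a biotin-free control confirms capture.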